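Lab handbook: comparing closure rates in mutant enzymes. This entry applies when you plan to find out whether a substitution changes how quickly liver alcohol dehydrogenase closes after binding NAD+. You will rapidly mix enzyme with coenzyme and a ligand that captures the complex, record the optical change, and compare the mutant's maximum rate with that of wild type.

Use at least two chemically different traps. In horse liver H51Q, a slow pyrazole-specific step imitates a large closure defect even at saturation. For other mutants, leave a slow single-trap rate unassigned.

1. Run both proteins at 25 °C and matched pH near 8, so that their rates are comparable.
2. Vary NAD+ against 2–20 mM pyrazole (293 nm absorbance) and 4–30 mM trifluoroethanol (protein fluorescence). Changing ligand matters most, because adding more cannot hurry a first-order step after binding.
3. Fit an exponential plus a line to allow for drift. Extrapolate to limiting rates with a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol.
4. Fit both step orders globally. Reject models whose pre-trapping constants differ greatly between traps, since those steps involve no trap.
5. If both traps show the defect, try 0.06–0.28 mM caprate by fluorescence, because it need not deprotonate.
6. When a fast trap largely removes the defect, report the slowdown as trap-specific and give a model-dependent closure estimate from the global fit of that trap's fluorescence.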